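When you subtract a control, you subtract everything it does, including anything that resembles your effect. Researchers who induce detachment by mirror gazing may show their controls a nature film. Unfortunately, solitary viewing in a dim room brings on some detachment as well, and so the mirror seems to achieve less.

Researchers testing a light-activated antibacterial coating may use uncoated plastic as their control. That rough surface can take many cells out of suspension, probably because they stick, whereas the coated one takes few in the dark. Subtraction makes the killing look too small. Neither control was the bystander it appeared to be.

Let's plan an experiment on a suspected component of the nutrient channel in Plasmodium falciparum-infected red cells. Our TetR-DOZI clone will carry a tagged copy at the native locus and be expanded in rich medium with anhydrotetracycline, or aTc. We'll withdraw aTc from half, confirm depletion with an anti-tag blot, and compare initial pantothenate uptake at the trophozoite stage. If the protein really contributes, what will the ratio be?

It could be close to one. The culture on aTc is our film audience and our bare plastic. It may already transport poorly, probably because aTc doesn't fully restore translation, though the tag could also be responsible. How often this happens is unknown. When it does, we underestimate the protein, and our blot won't warn us, since it can't see the untagged original. With the plastic, you fix things by comparing each surface with itself. Here we have to look outside the line.

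Even a thriving TetR-DOZI clone can be defective with and without aTc. So measure absolute uptake per cell in the clone and its unmodified parent, stage-matched, under both conditions. First divide the clone's value on aTc by the parent's. Then calculate the withdrawal ratio. If aTc doesn't affect the parent, their product is the fraction of normal transport left. Only when both ratios are near one should you say that depletion leaves transport normal.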